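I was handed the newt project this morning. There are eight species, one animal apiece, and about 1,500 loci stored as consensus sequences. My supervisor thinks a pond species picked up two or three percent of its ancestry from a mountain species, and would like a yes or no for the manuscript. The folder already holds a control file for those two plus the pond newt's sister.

I must get all eight species running in bpp first, on random halves of the loci to keep it affordable. With one sequence each, a signal this small can look decisive in a triplet and disappear in another setup. Agreement among triplets wouldn't protect me.

While waiting, I'll try several triplets and five-species sets. I'll fit the fives and the eight both with and without the major exchanges elsewhere, since those can also flip the verdict. I'll say yes only if the Bayes factor stays above 100 everywhere. If runs disagree, I'll write "unresolved", because even the full run could be wrong.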